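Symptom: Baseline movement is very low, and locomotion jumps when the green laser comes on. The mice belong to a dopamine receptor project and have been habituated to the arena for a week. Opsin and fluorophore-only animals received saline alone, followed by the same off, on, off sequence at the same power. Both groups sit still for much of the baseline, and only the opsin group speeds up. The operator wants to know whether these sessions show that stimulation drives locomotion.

Movement during illumination includes any response to the light itself, and a drug can change that response. When animals are slowed by an antagonist, drug-free controls are therefore insufficient, and opsin-free mice must receive the drug too.

These mice received only saline, and the controls were tested in the same quiet state, so the usual comparison holds.

Action: Subtract baseline from light-on distance per minute for each mouse. Estimate the difference between the groups' mean changes, with a confidence interval. If the opsin group's increase is reliably larger, report that stimulation increases locomotion.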